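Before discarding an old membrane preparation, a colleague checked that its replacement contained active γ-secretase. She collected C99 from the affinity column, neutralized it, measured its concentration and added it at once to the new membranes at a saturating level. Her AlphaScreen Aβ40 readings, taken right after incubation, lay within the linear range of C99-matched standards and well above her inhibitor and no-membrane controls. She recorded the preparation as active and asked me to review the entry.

Her conclusion is sound. The circumstance that would make me question a bead readout with this substrate is a titration using C99 from the freezer. Storage can make low-substrate signals irregular, apparently through aggregation, and undermine Km even when the maximum activity looks normal. Her protein came off the column and entered the assay without ever being frozen. She is also asking only whether the enzyme works, which a measurement at saturation can answer.

The usual interpretation therefore applies. The no-membrane control accounts for background from the substrate and detection reagents. The loss of signal with inhibitor ties the product to γ-secretase. Matching C99 in the standards accounts for its competition for the N-terminal antibody.

To finish the record, she should convert the readings to Aβ40 concentrations, correct for dilution and subtract the inhibitor control. She should list the result alongside the membrane protein concentration, substrate concentration and incubation time, so that later preparations can be checked under the same conditions. I would approve the entry and put the new membranes into use.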